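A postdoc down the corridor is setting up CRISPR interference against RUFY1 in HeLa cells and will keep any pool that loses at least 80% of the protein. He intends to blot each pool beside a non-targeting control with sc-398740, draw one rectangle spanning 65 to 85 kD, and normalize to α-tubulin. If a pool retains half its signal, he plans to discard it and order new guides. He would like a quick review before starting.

The rectangle needs to change, because it could make him throw away an excellent pool. It encloses two bands that look like the RUFY1 isoforms. In HeLa lysates probed with this antibody, the one near 80 kD is indeed the long isoform, but the one near 70 kD is non-specific and remains after RUFY1 is silenced.

That sets a floor under his measurement. Imagine that the two bands are equally strong in the control. Even complete loss of the upper band would then leave half the signal inside his rectangle, and no guide could meet his threshold. Nor should he interpret a surviving lower band as short RUFY1 escaping repression. The short isoform exists, but this blot does not measure it.

His control and normalization are fine. He should tighten the rectangle around the 80 kD band, divide by α-tubulin, and calculate percent depletion as 100 × (1 − pool value/control value). He should keep the pools that reach 80% and record that figure as depletion of long-isoform RUFY1.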